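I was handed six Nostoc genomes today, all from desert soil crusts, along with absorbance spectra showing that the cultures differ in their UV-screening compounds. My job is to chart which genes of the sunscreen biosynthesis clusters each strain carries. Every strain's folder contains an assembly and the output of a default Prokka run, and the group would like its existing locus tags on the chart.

The Prokka files would preserve the tags, but Prokka drops coding sequences overlapping predicted RNAs, even a shaky antisense tRNA. antiSMASH would inherit any such hole, even with gene finding enabled, and I might blame the spectra on it. I will therefore use each raw assembly:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir crust1 crust1.fna`

I can match genes by protein similarity and order, then restore the tags by coordinates and strand. I don't know how common these omissions are, so I will flag disagreements and test every absence with tblastn.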